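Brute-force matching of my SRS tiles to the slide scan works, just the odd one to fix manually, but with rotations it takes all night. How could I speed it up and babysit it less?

I'd search coarse to fine and stop solving for rotation on every tile. Tiles from one acquisition share essentially the same rotation and scale relative to the slide scan, so you only need to find those once.

If you have stage coordinates, match three to five distinctive, widely spaced tiles with your existing code and fit a transform from stage to slide. That predicts where every other tile belongs, leaving a local search of perhaps 50 to 100 µm. Alternatively, stitch overlapping tiles and register the mosaic once.

To speed up the remaining searches:

- Downsample both images to about 4 to 8 µm per pixel and skip positions that are all blank glass. Try angles in 5° steps, then refine the best few candidates at higher resolution with 1° and 0.2° steps.
- Use fast normalised cross-correlation, such as OpenCV's matchTemplate, rotating the small tile and excluding its padded corners. If the contrast differs too much, correlate edge maps or keep your present metric.
- Cache the downsampled scans and run tiles in parallel.

To cut the babysitting, have the script check itself:

- Fit the shared transform with RANSAC once you have more matches, so that a bad one can't drag the rest.
- Flag tiles that disagree with their neighbours, or whose best peak barely beats the next distinct peak. Both are more informative than the raw score.
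- Retry those with a wider window, and place featureless tiles from their neighbours' positions.
- Save results as you go, with overlay thumbnails of flagged tiles to review in one sitting.

If you match clustered images by mutual information (MI) and the misses land partly on glass, MI may be counting tissue on glass as agreement. Try restricted mutual information, which penalises that: MI + m·log(0.75) + b·log(1 + 0.25m/b), in one log base. Here b and m are the fractions of pixels that are background in both images and in exactly one. Drop the last term when b = 0. SRS background can be hard to identify, so check tiles with holes.

If the tiles have no coordinates or shared orientation, try SIFT features with RANSAC, which handles rotation directly but can struggle across modalities. For an H&E scan, rendering the SRS as virtual H&E may help. Keep brute force for the leftovers.

Test on a slide you've already solved, setting the flagging thresholds to catch the tiles you fixed by hand.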